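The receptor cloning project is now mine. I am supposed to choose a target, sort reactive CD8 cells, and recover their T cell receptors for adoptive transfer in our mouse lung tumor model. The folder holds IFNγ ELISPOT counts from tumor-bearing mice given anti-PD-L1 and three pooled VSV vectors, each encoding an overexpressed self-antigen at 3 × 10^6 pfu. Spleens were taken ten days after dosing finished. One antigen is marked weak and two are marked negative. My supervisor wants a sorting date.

What catches my eye is that every call rests on day 10, at a pooled dose. That timing fits antiviral T cells, but self-antigen responses can expand between days 10 and 30. Either negative could be my best target, and an early sort might recover very few relevant cells. I need late data first.

1. I'll assign a deciding cohort to about day 30 after the last dose, plus a day 10 cohort for kinetics only. Our survival curves will tell me how early to treat so that controls last until harvest.
2. I'll keep the dose per vector equal across candidates. Anything negative in the pool gets its own full-dose test, also read late, before I abandon it.
3. Both harvests need an irrelevant-antigen vector group, matched for total dose and anti-PD-L1, and an antibody-only group. Blockade can raise antitumor responses itself, while vector without tumor antigen can suppress them.
4. I'll plate purified CD8 cells against our tumor, an unrelated tumor, candidate peptides and a VSV peptide. Late plates will repeat the early density and add a lower one to keep spots countable.
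5. I'll compute net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A target qualifies if it exceeds time-matched vector controls and the peptide wells tie the rise to the encoded antigen.
6. I'll log every death, since stronger responders tend to survive and flatter the late mean.
7. Then I'll schedule the sort for the interval at which my chosen target responds clearly. Whether its receptors control tumors needs a separate experiment.

The evidence for a delayed rise is limited, and neither its peak nor its size is established. If my counts are marginal but increasing, I'll add a later harvest. For now, I'll tell my supervisor that the target and date both await the day 30 plates.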